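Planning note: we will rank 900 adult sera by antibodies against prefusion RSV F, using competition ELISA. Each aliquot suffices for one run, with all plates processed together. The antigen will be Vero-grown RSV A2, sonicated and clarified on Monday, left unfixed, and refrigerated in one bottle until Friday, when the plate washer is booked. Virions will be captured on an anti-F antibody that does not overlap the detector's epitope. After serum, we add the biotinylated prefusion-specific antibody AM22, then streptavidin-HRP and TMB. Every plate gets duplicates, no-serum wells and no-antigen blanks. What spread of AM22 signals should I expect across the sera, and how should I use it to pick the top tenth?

I expect nearly every adult to have prefusion F antibodies, so at a suitable dilution I should see a continuous range of inhibition, with the strongest sera giving the lowest AM22 signal. But that range can be no wider than the gap between my no-serum wells and blanks, which depends on how much prefusion F is left on Friday.

The capture antibody doesn't overlap AM22, so direct competition isn't a concern, although it will probably capture postfusion F too. Growth in Vero cells mainly alters G, which I'm not measuring. Serum antibodies binding near the AM22 site may block it sterically, which is acceptable for a competition ranking.

Sonication and refrigeration are less innocent. Native prefusion F is metastable and converts irreversibly to the postfusion form, which AM22 doesn't recognize. Sonication can add heat and shear, and the preparation then sits for four days with nothing stabilizing it. My recollection is that RSV loses substantial prefusion reactivity over days of liquid storage, even in the cold, though I can't put a rate on it for this preparation.

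Would the design absorb that loss? One bottle makes it uniform, and normalization would handle a modest decline. A large decline would push every well towards the blank, making weak sera look much like strong ones and leaving noise to decide the top tenth. Duplicates and no-serum wells would reveal the failure only after I had spent all 900 aliquots.

So I can't promise a useful spread from Monday's antigen, and the risk of an unrecoverable run is enough to change the schedule. I'll time the harvest for Friday and use it fresh. Before opening the study sera, I'll run a strip with that preparation and a titration of spare adult serum, to confirm a strong AM22 signal and choose a dilution that doesn't saturate inhibition. Then I'll calculate percent inhibition from each plate's blank-subtracted no-serum signal, average the duplicates and take the 90 most inhibitory sera.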